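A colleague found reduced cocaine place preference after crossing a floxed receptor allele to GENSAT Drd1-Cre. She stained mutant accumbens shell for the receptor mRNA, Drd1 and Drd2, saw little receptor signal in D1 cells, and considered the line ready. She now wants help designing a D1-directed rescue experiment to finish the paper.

The rescue design depends on which cells lost the receptor. This driver can deplete most shell D2 neurons too, though that evidence covers only one gene. Stain Cre-negative, mutant and germline-null sections together, since even deletion-directed probes can label roughly a fifth of null cells. Set thresholds on the references, score positive fractions blind, and calculate each population's retention as (mutant − null) / (Cre-negative − null). If D2 retention falls well below one, the phenotype could require combined loss. Test a similarly validated adult D1 deletion before committing to the rescue.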